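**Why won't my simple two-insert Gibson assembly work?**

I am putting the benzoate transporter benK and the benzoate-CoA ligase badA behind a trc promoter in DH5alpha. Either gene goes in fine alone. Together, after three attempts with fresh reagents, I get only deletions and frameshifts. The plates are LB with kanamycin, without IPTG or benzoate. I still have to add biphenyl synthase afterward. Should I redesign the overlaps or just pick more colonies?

**Best answer:** Add the biphenyl synthase now, in the same assembly. Your promoter leaks, and yeast extract probably provides enough benzoate-like material for BenK and BadA to strand the cell's CoA as benzoyl-CoA. Picking more colonies will mostly find more escape mutants. The synthase frees CoA using the host's malonyl-CoA, and even a slow enzyme can handle so little substrate. The three-gene plasmid may well be the easier one. This explanation is likely but unproven, so check that your recovered clone still imports and activates benzoate.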